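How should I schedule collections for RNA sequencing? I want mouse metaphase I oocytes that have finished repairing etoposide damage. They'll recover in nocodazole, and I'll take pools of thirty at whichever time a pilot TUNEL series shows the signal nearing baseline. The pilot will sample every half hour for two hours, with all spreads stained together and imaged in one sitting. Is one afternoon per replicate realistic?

Best answer: Most people would worry about staining drift between time points, but processing everything together takes care of that.

What concerns me is that your clock is the loss of a label from material whose packing may change as you wait. Labels report only the sites they can reach, so burial can pass for disappearance. Some tagged proteins run straight through the nickel column meant to catch them although plenty is present, possibly because the tag is hidden.

Your equivalent of the tag is the broken DNA end, which the TUNEL enzyme has to find. If ends become inaccessible, the pilot will declare repair finished too soon, and you'll sequence damaged oocytes as repaired ones.

That is a real danger in this system. When damaged oocytes recover without microtubules, their bivalents become disorganised, and TUNEL can sink below that of normally repairing oocytes despite substantial remaining damage. The drop is probably under-detection. Nocodazole-only and time-zero samples can look fine, because the disorganisation develops when damage and spindle loss act together during recovery.

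Don't book the afternoons yet. Repeat your planned time points with alkaline comet assays, with and without nocodazole, and score cruciform bivalents on matching spreads. Calculate the damage remaining as (recovered − undamaged)/(freshly damaged − undamaged), and schedule from that curve. If tails persist in nocodazole, collect from drug-free recovery once its comets approach baseline.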